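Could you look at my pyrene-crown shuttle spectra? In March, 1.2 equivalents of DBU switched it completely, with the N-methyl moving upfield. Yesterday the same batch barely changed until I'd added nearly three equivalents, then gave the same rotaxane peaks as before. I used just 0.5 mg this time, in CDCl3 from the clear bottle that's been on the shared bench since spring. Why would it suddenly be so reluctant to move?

Most likely, acid in the old CDCl3 consumed your first portions of DBU. Chloroform exposed to light and air forms hydrogen chloride and phosgene, and the unchanged final spectrum suggests your rotaxane is fine. Assuming a molecular weight near 1500, 0.5 mg is only 0.3 µmol, so about 1 mM acid in the tube would account for the extra base.

I would check the possibilities in this order:

1. Test the solvent by repeating with 0.5 mg and the same DBU in a fresh ampoule of CDCl3, or some freshly passed through dry basic alumina. Switching at about 1.2 equivalents settles it.

2. If it still lags, suspect the DBU, which picks up water and carbon dioxide. Make a fresh stock from a good bottle, especially if yesterday's was made in the old chloroform. Around 20 mM gives easily measured additions.

3. If neither helps, check the amounts, since weighing 0.5 mg can carry a large error. Dispense the rotaxane from a stock solution instead. You can also integrate DBU against a rotaxane peak in yesterday's spectra to get the true ratio now.

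Should chloroform remain troublesome, CD2Cl2 is less prone to acidity, though you will need new reference spectra. Take the shared bottle out of use, and keep its replacement cold in amber glass over silver foil.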